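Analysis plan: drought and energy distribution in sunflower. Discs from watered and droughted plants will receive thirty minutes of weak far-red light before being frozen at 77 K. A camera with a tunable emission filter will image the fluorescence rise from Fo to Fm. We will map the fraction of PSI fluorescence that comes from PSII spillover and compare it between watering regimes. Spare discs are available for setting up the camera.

The Fv/Fm spectrum will be measured before the PSI wavelength is chosen. For each regime, fresh, matched, replicate discs will provide R = Fv/Fm at 690 nm and every 10 nm from 730 to 780 nm, together with the Fm spectrum. PSI will be imaged where R is lowest, probably near 750 nm.

Imaging at the brightest wavelength, or as far red as possible, would admit proportionally more direct PSII light, which registers as spillover. PSII's smooth tail outlasts the PSI band, so contamination rises on both sides of the minimum.

The remaining PSII share, γ, will come from a least-squares fit over 730–780 nm:

γ(λ) = (a + bλ)/Fm(λ)

R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI

The free parameters are a, b and RI, the Fv/Fm of pure PSI emission. Acceptable fits must reproduce the trough, with RI below every R and γ between zero and R/R690.

We will map spillover as S = (R/R690 − γ)/(1 − γ). Because γ is inferred, each regime's results will also be shown for γ from 0 to 0.20.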